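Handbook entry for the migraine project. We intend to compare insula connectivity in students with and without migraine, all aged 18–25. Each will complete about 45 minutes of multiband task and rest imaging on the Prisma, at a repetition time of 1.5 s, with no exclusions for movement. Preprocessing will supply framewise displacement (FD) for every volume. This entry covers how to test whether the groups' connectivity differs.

1. Always fit the migraine effect twice, with mean FD alone and with about five motion components added, even when group means match. Magnitude explains only about half the variance across young adults' FD features, leaving out spikiness, frequency content and autocorrelation.
2. To build the components, first describe each run's FD distribution with its mean, median, standard deviation, skewness, log maximum, and gamma shape and log scale.
3. Capture timing with MATLAB's three wfbmesti Hurst estimates and a maximal overlap wavelet transform. From the latter, take the variance fraction at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz.
4. Average across runs, since timing features fluctuate. Standardize to equalize units, then run principal component analysis.
5. Test whether the features and components differ by group or predict connectivity beyond mean FD, since confounding requires both links.
6. Report both fits, because the larger model isn't demonstrably less biased and may absorb real migraine effects. Accept mean FD as sufficient when no extra association appears and the effect is stable.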